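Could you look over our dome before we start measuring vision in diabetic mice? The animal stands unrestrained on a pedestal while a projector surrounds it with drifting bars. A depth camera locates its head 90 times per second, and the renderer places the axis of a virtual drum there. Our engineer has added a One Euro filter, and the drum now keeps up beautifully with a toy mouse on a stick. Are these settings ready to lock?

Slow the recentering first. Quick drum shifts enlarge the bars on one side and can startle a mouse like something approaching. Its flinch then shifts the drum again. Toys cannot react, and the One Euro filter smooths least during flinches.

Instead, center the drum on the mean of the last 60 head positions, about 0.7 seconds. Leave bar rotation and scored head angles unfiltered. That window rests on limited observation, so log head and drum positions with live mice, lengthen it until the alternating jerks and shifts disappear, and then lock it for every group.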